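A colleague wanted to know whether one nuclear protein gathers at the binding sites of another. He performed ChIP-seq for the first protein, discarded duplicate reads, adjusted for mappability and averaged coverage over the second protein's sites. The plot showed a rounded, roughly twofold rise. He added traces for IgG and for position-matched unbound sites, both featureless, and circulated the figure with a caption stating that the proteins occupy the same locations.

The caption is premature because the figure never shows how much DNA these sites supplied before immunoprecipitation. Protein-bound sites often lie in accessible chromatin, and input there can rise two- to threefold unaided. That excess survives both of his read corrections. Unbound sites need not share it, and a thin IgG library can look featureless regardless.

The essential repair is to profile input over both groups of sites. It must come from the same cells and protocol, at comparable depth, because a poor match makes the ratio unreliable. Until he has it, he can claim only read accumulation of undetermined origin.

He should treat ChIP and input alike, deduplicating each replicate before pooling and assigning every read to its midpoint. Each control should share its partner's transcript and distance from the relevant landmark. Summing across sites gives, per bin, ChIP counts Ct and Cc and input counts It and Ic for tests and controls. Sparse input calls for wider bins. The new figure should show these four traces, both ChIP-to-input ratios, and R = (Ct/It)/(Cc/Ic).

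Fisher's exact test on [[Ct, It], [Cc, Ic]] then assesses each bin. The same test can compare the center with two flanks of equal combined width. He should permute test and control labels, carrying each site's ChIP and input together, until the share of bins with P < 0.01 settles, and adopt a stricter threshold if it clearly exceeds 1%. A known target should remain enriched after normalization.

If R hovers around one, the caption should read "no detectable enrichment beyond input." If R is higher, he must check for a trough in input, then show loss of enrichment with the same antibody in knockout cells or confirm binding by another assay. Active promoters and highly transcribed genes deserve particular care, since they sometimes exceed input without the target protein.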